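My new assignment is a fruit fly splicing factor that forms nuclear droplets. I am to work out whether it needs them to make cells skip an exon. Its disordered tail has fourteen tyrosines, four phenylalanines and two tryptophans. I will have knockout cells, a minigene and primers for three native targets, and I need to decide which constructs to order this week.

Replacing all twenty aromatics is tempting, but I couldn't interpret lost splicing. In human cells, TDP43 stripped of its helix-flanking aromatics splices a reporter poorly, at least partly because two tryptophans contribute separately from droplet formation. Replacing only its phenylalanines with serine blocks visible condensation and largely spares splicing.

That division is untested in my protein, so I'll assess each aromatic type separately for droplets and splicing, measuring native targets beside the minigene at matched expression. The first thing to try is the most abundant type. I'll order the tyrosine-to-serine mutant first and combine types only if droplets persist.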